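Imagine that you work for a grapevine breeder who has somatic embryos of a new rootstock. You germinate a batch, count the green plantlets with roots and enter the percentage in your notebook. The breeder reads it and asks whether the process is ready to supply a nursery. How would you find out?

Compare conversion sugars, and follow the plants all the way into soil before choosing. Set up at least three flasks with 30 g/L sucrose and three with 30 g/L glucose, holding everything else constant. Look at how thick and branched the taproots are, and whether the plantlets are glassy. Then harden them and multiply the proportion converted by the proportion still alive. The larger product wins.

Why go to that trouble? Think of black pepper in hormone-free liquid Schenk and Hildebrandt medium. Feed it sucrose and most embryos become plantlets, so your notebook looks fine. But the roots are frail, and you can expect to throw away every second plant, even after a spell on charcoal rooting medium. Feed it glucose and you get robust taproots, with practically every plant surviving direct potting. Yet sucrose remains the choice for multiplying those same embryos, so each stage needs its own decision.

The pepper evidence is limited to one laboratory, and some species do better on sucrose or maltose. Only your own comparison can settle it for this grapevine.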